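A hasty reader of a worm survival experiment takes a nonsignificant logrank test to mean that diet doesn't matter. At 25°C, however, diet mainly alters early deaths. The test combines all ages, so later deaths dilute or cancel the difference. Weighting early deaths brings it out.

Reaction time experiments invite a similar error. Replacing a well-learned sequence of cues slows people down, but they begin adapting almost at once, so the block average probably understates the initial cost. In each case, a summary of the whole range obscures an effect at one end.

**Worked case**

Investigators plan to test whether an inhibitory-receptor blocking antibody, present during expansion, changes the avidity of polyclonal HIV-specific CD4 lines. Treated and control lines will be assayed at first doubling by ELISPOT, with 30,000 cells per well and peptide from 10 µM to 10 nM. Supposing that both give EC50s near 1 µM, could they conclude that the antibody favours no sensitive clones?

The range here is one of sensitivity. Clones that respond to the least peptide correspond to the early deaths and early trials, and the abundant ordinary clones to everything afterwards. If the antibody raised a very sensitive subset from almost nothing to a tenth of responders, the midpoint would fall by only about a fifth, and a real effect could be dismissed. As in the worm analysis, focusing on the affected end could reveal the difference, but a series stopping at 10 nM cannot show how far the response extends.

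Matching EC50s show only that the majorities are similar. A high-avidity minority must be sought as a low-dose tail. The investigators should extend the series to about 10 pM, include several peptide-free wells, and prespecify the lowest concentration giving twice background as their endpoint. Since the antibody might simply enlarge the response, they should claim higher avidity only if the tail persists with every curve scaled to its own plateau.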